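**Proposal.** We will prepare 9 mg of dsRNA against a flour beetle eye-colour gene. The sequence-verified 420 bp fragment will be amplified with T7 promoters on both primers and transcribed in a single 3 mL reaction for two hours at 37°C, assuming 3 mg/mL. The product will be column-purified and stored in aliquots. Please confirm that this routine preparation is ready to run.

**Review.** Not yet, because the design sends enzymes along one template from opposite ends. Such head-on traffic probably causes interference, so that fewer passes end in a complete product. Here the polymerase making sense RNA runs towards the one making antisense. At this length, expect something near 0.7 mg/mL, or about 2 mg in all. You would spend the whole reagent budget on a quarter of what you need.

Your assumed yield belongs to a different layout. In vitro, outward-facing promoters with separate target copies make about three to seven times as much as inward-facing ones. Please specify an insert that reads: three leftward terminators, target, leftward T7 promoter, 225 bp spacer, rightward T7 promoter, target, three rightward terminators. Keep the copies as direct repeats, since inverting one makes both promoters produce the same strand, and verify that both survive cloning.

Linearize in the backbone and pilot 250 fmol in 20 µL. Digest with DNase and RNase T1 before purifying, because terminators give fewer apparent multimers than run-off ends provided that their tails are trimmed. Then estimate the full-length fraction on a native gel, and set the production volume from that pilot's full-length yield.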